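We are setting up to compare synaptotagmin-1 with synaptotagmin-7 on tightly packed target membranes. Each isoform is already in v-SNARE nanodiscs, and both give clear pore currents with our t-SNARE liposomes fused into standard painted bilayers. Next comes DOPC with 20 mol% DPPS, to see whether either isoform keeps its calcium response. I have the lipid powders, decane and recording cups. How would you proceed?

Suspend the powders in water, at 30 mM total, and save the decane for last. DPPS is too insoluble in decane for reliable painting, while soluble DOPS lacks the tight packing you need.

Add 1 µL of t-SNARE liposomes to 5 µL of suspension and dry it across the aperture for 60 minutes under vacuum. Rehydrate by filling the cup with buffer, then press its top to unblock the hole. Fill the cis chamber and brush the hole closed with lipid-free decane. Build all comparison membranes this way, including any DOPS controls.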